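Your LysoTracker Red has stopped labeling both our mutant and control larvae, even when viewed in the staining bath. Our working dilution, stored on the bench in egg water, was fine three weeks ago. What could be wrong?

Your working dilution has most likely gone off. Dilute LysoTracker doesn't keep for weeks in egg water on the bench, where it bleaches, degrades and sticks to plastic. Losing signal in both genotypes fits that, and seeing none in the bath rules out washout.

Thaw an aliquot of the 1 mM DMSO stock completely and dilute it just before use to your usual concentration, typically 1 to 10 µM. Stain a few larvae for 30 to 60 minutes at 28°C in the dark, alongside a few in the old solution. If only the fresh one works, you have your answer.

If both fail, check these in order:

- The stock may have deteriorated through light, moisture or repeated thawing. Try an unopened vial.
- The microscope settings may have changed. Check the lamp, shutter and red filter set with any known red fluorescent sample.
- The egg water may be too acidic, which reduces dye entry. Make a fresh batch buffered to about pH 7.2.

From now on, keep the stock in small, dark aliquots at -20°C and discard the working solution after each session.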